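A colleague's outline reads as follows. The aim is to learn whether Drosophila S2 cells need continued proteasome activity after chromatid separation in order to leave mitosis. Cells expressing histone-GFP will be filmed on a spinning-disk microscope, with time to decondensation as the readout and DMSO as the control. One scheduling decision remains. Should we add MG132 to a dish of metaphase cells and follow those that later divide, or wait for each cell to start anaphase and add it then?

An S2 cell's response to MG132 depends on how long it has been in the drug when anaphase begins. At 25°C, a cell given 20 µM at onset still exits mitosis, while cells that enter anaphase 30–60 minutes after dosing stay there for hours. Take the first option. The second looks cleaner, but its normal exits could persuade you that no further proteolysis is needed. It probably fails because inhibition takes too long to develop, although whether that reflects slow uptake or a marginal dose is unsettled.

I would begin with this whole procedure, and alter nothing until you have tried it.

1. Keep the cells at 25°C in drug-free medium and mark many metaphase cells for multipoint imaging. Prepare a vehicle dish in the same way.
2. Complete the first acquisition round, taking 5 minutes, then add MG132 to 20 µM and note the time.
3. Film for several hours and record each cell's anaphase onset.
4. Keep the cells that enter anaphase 30–60 minutes after addition. Others will arrest in metaphase, so mark far more than you need.
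5. Call a cell arrested if its chromatids remain separated and condensed long after controls have exited. Watch every movie through, because arrested cells often revert to a metaphase-like state.

Make the first session a pilot, and plot every cell's outcome against the interval from dosing to onset. Normal exits at short intervals followed by anaphase arrests at longer ones confirm the lag and show your window. If you see nothing but metaphase arrests, try dosing single cells at onset, and adopt that timing if they arrest in anaphase. If nothing arrests at any stage, suspect inactive drug or too low a dose.

Please revise the outline to specify metaphase dosing, with cells selected by their time of anaphase entry.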